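After four days of expressing the sodium channel NaChBac, a fly's memory neurons can give normal calcium signals in their axons. Yet they hardly spike. Slow depolarizations probably let the calcium in, so imaging overstates their excitability.

Now take annexin A2, a protein on cultured endothelial cells. Two proteases trim it to nearly the same length. Inhibit either, and your blot still shows a fragment. In each case, a second process keeps the readout looking familiar.

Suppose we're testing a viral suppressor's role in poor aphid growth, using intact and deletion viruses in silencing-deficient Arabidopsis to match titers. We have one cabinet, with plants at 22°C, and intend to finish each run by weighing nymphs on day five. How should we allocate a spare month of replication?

Notice that every replicate ends in one number, and repetition cannot separate causes that give the same number. Low weight is our calcium signal or fragment; deterrence and toxicity are its sources. We could grow very confident that an active suppressor does nothing.

Limited evidence says this host mutation can switch intact virus from deterrence to apparent toxicity, so matching growth can't validate the background either. Spend the month on mechanism. Include both viruses and mocks in mutant and wild-type hosts. Per treatment, book about 15 adults for 12-hour feeding recordings, and at least 24 nymphs for weighing and then recovery on healthy wild types. Feeding less and recovering indicates deterrence; feeding normally without recovering indicates toxicity. Finally, identify which treatment matches intact virus in the normal host.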